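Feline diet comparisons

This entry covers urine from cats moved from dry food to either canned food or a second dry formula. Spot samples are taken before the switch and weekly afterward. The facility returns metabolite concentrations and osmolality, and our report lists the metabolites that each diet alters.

1. Sort samples by osmolality and check peak identities and fits at the low end. Canned food usually dilutes urine, and software may report noise as a concentration.

2. Tally results under the quantification limit for each diet and week. Omit metabolites from comparisons where they are largely unmeasurable, however good they looked before the switch.

3. Flag isolated low measurements and code nondetects as censored. A substituted constant would double after division whenever osmolality halved, imitating a diet effect.

4. Regress log raw concentration on log osmolality, looking for a slope around one. Repeat within diet and week, because a true increase can hide dilution in pooled data. Read the confidence intervals alongside assay precision, as there is no tested pass mark.

5. Move metabolites that barely vary and have slopes around zero to an undivided table, noting the reason. Their ratios would mainly report water intake.

6. Divide the remaining concentrations in µmol/L by mOsm/kg, giving approximately µmol/mOsm, and take logarithms. Reinspect hits that mirror reciprocal osmolality, since spot samples allow no check against excreted amounts.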